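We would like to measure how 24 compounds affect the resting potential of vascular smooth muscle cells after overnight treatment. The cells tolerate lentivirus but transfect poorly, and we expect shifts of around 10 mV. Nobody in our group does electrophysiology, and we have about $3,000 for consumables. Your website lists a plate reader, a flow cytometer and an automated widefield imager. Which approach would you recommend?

I'd use the automated imager with a ratiometric voltage sensor such as rEstus, delivered by lentivirus. The cells stay attached, and the ratio largely cancels expression differences, so 10 mV is a realistic target. We'd first need to confirm filters for 400 and 480 nm excitation, both with green emission.

- Make one early-passage transduced pool and seed glass-bottom 96-well plates. Allow roughly $1,200 for plasmid and virus and $1,200 for plates and reagents, leaving $600 for repeats.
- Pilot with 5, 10, 20 and 60 mM potassium, replacing sodium. Proceed if 10 to 20 mM separates reliably from baseline.
- Screen in triplicate on three days, aiming for 100 cells per well, with vehicle and high potassium on every plate. Image in HEPES-buffered saline with compound still present, and compare well medians.
- Include treated, untransduced wells to catch compound fluorescence.
- Measure both channels in a membrane band defined at 480 nm, since sensor inside the cell can be bright at 400 nm and mimic depolarization.

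This gives you the direction and ranking of effects. For approximate millivolts, calibrate with gramicidin in sodium/NMDG mixtures, or ask a collaborator to patch your best hits.

If expression is poor, try DiBAC4(3) on the cytometer, bearing in mind that detachment can shift the potential and compounds can interact with the dye. The plate reader is better suited to acute responses, where each well provides its own baseline.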